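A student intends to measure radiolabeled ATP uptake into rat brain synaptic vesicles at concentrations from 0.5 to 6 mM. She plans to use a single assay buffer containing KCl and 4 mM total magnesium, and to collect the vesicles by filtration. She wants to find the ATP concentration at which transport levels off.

Question 1. Why might a plateau mislead her?

In bovine chromaffin granule membrane vesicles at fixed magnesium, the best chloride concentration rises with ATP, from about 5 to 20 mmol per liter. Beyond it, uptake collapses in a way that lost membrane potential cannot account for. If her vesicles share that shift, a plateau could partly reflect unsuitable chloride.

Question 2. How can she find out whether they do?

She should run triplicates at 0, 2, 5, 10, 20, 50 and 100 mM chloride with both 0.5 and 6 mM ATP, subtracting matched blanks containing 1 µM concanamycin B. She should balance with potassium acetate and regenerate with 0.5 mM creatine phosphate and 10 units of creatine kinase per 0.5 ml. This avoids the uptake inhibitors sulfate, phosphate and phosphoenolpyruvate.

Question 3. How should she act on the curves?

Separated peaks reveal a shift without explaining it, and negligible uptake across either curve leaves the question open. If one chloride concentration is nearly best on both, she keeps it. If none is, she sets chloride for every ATP level.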